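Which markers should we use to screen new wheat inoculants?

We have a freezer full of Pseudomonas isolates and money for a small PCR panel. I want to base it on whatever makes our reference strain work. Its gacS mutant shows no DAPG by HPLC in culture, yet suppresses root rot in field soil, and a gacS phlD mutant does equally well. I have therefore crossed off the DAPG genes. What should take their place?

Best answer: Crossing them off could discard your best isolates. Losing phlD only stops the cell making its own phloroglucinol. If soil provides some, PhlABC may still finish DAPG, even in a gacS mutant whose cultures contain none.

Before choosing markers, build an in-frame gacS phlA mutant and run it beside your two strains in that soil. Also culture all three with and without a noninhibitory dose of phloroglucinol, measuring DAPG and antifungal activity. If the phlA mutant alone protects less and alone fails to respond to feeding, DAPG probably matters, and its genes belong on your panel.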